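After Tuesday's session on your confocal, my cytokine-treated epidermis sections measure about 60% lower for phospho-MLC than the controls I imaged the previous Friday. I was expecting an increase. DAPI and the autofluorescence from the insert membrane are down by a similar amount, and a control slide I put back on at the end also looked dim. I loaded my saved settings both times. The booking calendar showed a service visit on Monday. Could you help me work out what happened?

This almost certainly reflects a change in the microscope after Monday's service. Cytokines wouldn't dim the membrane or your control slide. Saved settings restore laser percentages rather than actual output, and with several channels down, I'd suspect laser coupling or pinhole alignment first, then detector calibration.

Please send us both raw files so we can compare metadata, including objective and pinhole size, and check the service report, laser power and a reference slide. Reimaging Friday's control, after cleaning the objective, is the quickest confirmation.

The 60% drop can't be read as biology, and rescaling to DAPI won't fix it because channels can change differently. Keep your slides dark at 4°C, then reimage both groups, interleaved in one session, once we've checked the system. Any drop that remains then could be real, since psoriasis-like cytokines can lower phospho-MLC in stratified epidermis despite raising it in monolayers.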